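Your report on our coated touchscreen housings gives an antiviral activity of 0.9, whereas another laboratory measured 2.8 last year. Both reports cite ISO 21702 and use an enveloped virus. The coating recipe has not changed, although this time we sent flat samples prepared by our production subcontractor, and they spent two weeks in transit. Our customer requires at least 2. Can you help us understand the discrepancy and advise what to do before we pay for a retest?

Our best guess is that the samples differed, since the same recipe can give a different surface when someone else applies it. A 1.9 log gap is more than we would expect from ordinary scatter. In order of likelihood, the causes are:

- Preparation differed. Substrate, thickness, mixing and cure all affect how much active reaches the surface. Compare the subcontractor's records with last year's and correct any departures.
- The tests differed. Enveloped viruses vary in susceptibility, and ISO 21702 reports can differ in contact time, inoculum medium and reference. Send us the earlier report so we can compare these, along with control recovery and neutralisation, and match conditions where appropriate. If our uncoated reference was metal and lost well over 1 log, it may have inactivated virus itself and lowered your score, which we would check against inert plastic held equally long.
- Packaging affected the surface. Two weeks alone should not harm a durable coating, but protective film, adhesive or damp could. Ship fully cured samples with nothing touching the test faces.

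Start with the paperwork, and ask your customer which virus and contact time they require. If that settles nothing, commission a small side-by-side screen of subcontractor samples and samples made as last year, shipped together with uncoated controls.

If only the originals pass, fix production. If both pass, suspect the earlier batch or its transit. If both fail, have the other laboratory test the same batch before reformulating. Pay for the full retest once production samples comfortably exceed 2.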